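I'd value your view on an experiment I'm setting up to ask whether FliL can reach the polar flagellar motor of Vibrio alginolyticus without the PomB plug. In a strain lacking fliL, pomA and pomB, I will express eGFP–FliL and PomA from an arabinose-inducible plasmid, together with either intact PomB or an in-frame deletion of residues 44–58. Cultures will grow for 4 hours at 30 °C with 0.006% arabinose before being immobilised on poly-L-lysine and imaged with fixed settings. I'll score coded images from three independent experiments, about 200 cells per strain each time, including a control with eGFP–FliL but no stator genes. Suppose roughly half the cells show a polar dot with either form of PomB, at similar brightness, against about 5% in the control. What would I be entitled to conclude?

The informative comparison is roughly 50% of cells with dots against 5% without stators. The same fusion is present throughout, so spontaneous aggregation or a general affinity of FliL for the pole would explain little of the signal.

One concern is that the deletion could destabilise PomB or reduce the amount of eGFP–FliL. That would matter if the dots became rarer or dimmer, but here they do neither. To mislead, protein loss would have to be offset almost exactly by increased recruitment, and even then recruitment would be occurring without the plug. An immunoblot would help a quantitative comparison, but the basic conclusion does not depend on it.

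Removing the plug can also allow sodium to leak through the stator, stressing cells and weakening the gradient that supports stator assembly. A damaging leak would be expected to reduce localisation. Producing a false positive would require stress-induced foci that happened to match normal dots in position, frequency and brightness, which is unlikely.

The result would therefore justify concluding that PomB residues 44–58 are not required for stator-dependent recruitment of FliL to the pole, most reasonably to the flagellar motor, under these expression conditions. It would not show that the plugless motor works normally, that FliL binds PomB directly, or that the plug never contacts FliL. Modest changes in affinity or exchange rate could also go undetected if the available binding sites remain filled.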